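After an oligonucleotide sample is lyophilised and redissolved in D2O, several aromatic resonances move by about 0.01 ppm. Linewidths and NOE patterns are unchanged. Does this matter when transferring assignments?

No, a change of 0.01 ppm with the same linewidths and NOEs is normal, and you can transfer the assignments. Solvent isotope effects and slight differences in temperature, salt or pH easily account for it.

If everything moved by the same amount, check the referencing, ideally against DSS, since the water signal moves about 0.01 ppm per degree. Otherwise, just recentre the peaks and confirm any closely spaced ones through the aromatic to H1′ walk.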